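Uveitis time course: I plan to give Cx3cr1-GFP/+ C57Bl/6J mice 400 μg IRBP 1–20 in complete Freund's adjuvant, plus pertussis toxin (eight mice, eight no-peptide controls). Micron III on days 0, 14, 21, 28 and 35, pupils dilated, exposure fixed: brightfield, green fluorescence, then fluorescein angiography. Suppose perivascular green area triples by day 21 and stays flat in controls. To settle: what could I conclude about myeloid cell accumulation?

The first thing I would ask is whether the extra green is really GFP. Inflammatory cells and damaged retina can autofluoresce, so an unlabelled infiltrate could add area, and controls without infiltrates would not reveal that. To explain a tripling, though, autofluorescence would have to rival the reporter over roughly twice the original labelled area. Cx3cr1-GFP is bright enough to show individual microglia in vivo, and at an exposure set for those cells, leukocyte autofluorescence should be much weaker. It might add a little at lesion edges, but it is unlikely to produce your result.

Fluorescein would be a far stronger competitor, since it shares the GFP channel and leaks from inflamed vessels. However, you image GFP before injecting it, and your sessions are at least a week apart. The dye clears over hours to a day or two, so carryover should be negligible.

The remaining concern is what green area measures. Activated microglia change shape and migrate towards vessels, recruited monocytes also express the reporter, and so do some NK and T cells. Lymphocytes are unlikely to dominate the bright signal, but changes in cell size, brightness and overlap mean that area will not scale exactly with cell number. This limits how precisely you can describe the change without undermining its direction, especially as perivascular macrophage infiltration is expected at this stage of the model.

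You could therefore conclude that IRBP immunization causes Cx3cr1-expressing cells, predominantly microglia and monocyte-derived macrophages, to accumulate around retinal vessels by day 21. Provided your controls receive both adjuvant and pertussis toxin, the effect is attributable to the peptide. Report it as a threefold increase in perivascular GFP-positive area. Converting that into cell numbers, or separating resident from recruited cells, would take flat mounts, flow cytometry or fate mapping, and the reporter will largely miss neutrophils.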